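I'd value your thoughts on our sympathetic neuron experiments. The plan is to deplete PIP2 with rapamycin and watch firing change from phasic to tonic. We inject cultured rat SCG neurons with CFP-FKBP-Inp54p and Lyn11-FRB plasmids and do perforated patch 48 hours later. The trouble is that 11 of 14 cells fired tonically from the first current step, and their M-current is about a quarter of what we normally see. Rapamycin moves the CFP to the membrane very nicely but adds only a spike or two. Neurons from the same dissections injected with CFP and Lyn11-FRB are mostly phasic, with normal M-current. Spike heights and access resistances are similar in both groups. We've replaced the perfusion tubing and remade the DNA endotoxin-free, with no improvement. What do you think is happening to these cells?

I think the Inp54p is depleting PIP2 before you add rapamycin. The enzyme is always active, and recruitment only concentrates it at the membrane. After 48 hours of strong expression, enough may reach its substrate from the cytosol to close most M-channels, leaving tonic cells with little more to lose. Your normal CFP controls and preserved spike heights fit this, and argue against injection damage. It doesn't happen in every preparation, so check it in yours.

The quickest check is to plot baseline M-current against CFP brightness, if you have comparable images. The brightest cells should have the least. The decisive control is catalytically dead CFP-FKBP-Inp54p plus anchor at matched brightness, which should leave cells phasic. Compare M-current density before rapamycin, including cells with little current. Also try the active enzyme without Lyn11-FRB. If cells remain tonic, the cytosolic enzyme is sufficient. If they recover, suspect weak basal association with the anchor, which clear translocation doesn't exclude, or residual rapamycin in the chamber, though the new tubing makes that less likely.

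I would cut the phosphatase plasmid five to tenfold, keep Lyn11-FRB unchanged, and record at 16 to 24 hours. Choose the dimmest cells that show recruitment. Measure M-current first, using the deactivation on stepping from about −25 to −55 mV, and look for a dose that leaves it near control size but allows strong suppression within a minute or so of rapamycin. Set any brightness cutoff in advance, so that you aren't selecting cells by their firing.

If you can't find a workable expression window, use an inducible promoter to restrict expression to a few hours, or try a voltage-sensitive phosphatase such as Dr-VSP. It has little activity at rest, but needs a strong depolarisation, and you must test firing within seconds, before PIP2 recovers.

Finish recordings with 10 µM XE991 to see how much M-current remains. Applying it to control neurons also shows how large a firing change you can expect from losing M-current alone.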